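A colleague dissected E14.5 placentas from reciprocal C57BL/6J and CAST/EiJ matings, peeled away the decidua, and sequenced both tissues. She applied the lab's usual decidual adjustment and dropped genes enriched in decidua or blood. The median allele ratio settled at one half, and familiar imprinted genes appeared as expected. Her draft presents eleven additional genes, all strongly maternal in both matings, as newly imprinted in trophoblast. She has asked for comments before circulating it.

The data support maternal bias in the dissected tissue, but the claim about trophoblast goes too far. Peeling leaves behind the maternal cells most tightly attached to the invasion front. Those cells make up little of the removed decidua, so their characteristic genes pass the enrichment filter and receive too small a correction. A balanced median says nothing about these few genes. Agreement between matings does not help either, because the dam's cells always carry her alleles.

That all eleven are maternal is itself a warning. She should check whether they lie near parent-specific methylation as often as her validated genes do, treating the answer only as a clue.

The essential revision is to localize each transcript by RNA in situ hybridization and then measure its alleles in cultured hybrid trophoblast or genotype-verified fetal cells. Staining in bordering maternal cells would make the bulk ratio uninterpretable without disproving imprinting. For now, she should remove the eleven from her imprinting analyses and state that either interface cells or imprinting could explain them.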